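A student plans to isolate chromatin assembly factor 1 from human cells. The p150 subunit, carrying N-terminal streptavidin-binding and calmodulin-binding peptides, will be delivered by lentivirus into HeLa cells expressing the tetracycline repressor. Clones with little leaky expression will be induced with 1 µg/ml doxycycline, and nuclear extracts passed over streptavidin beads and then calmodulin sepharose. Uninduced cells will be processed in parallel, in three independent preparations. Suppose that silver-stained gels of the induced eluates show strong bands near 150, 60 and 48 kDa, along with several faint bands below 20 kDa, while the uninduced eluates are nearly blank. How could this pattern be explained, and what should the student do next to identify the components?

Tagged p150 should enter the nucleus and assemble with endogenous p60 and p48. Some will stay on chromatin during extraction, and loose partners will wash off, so the eluate represents the soluble, stable complex. That affects yield and completeness without undermining the main bands.

Could something else travel with it? Streptavidin captures endogenous biotinylated proteins, but these should largely stay behind during biotin elution or fail to bind calmodulin. Shed streptavidin or calmodulin could give bands below 20 kDa, but would also appear in the nearly blank uninduced eluates. Fragments of p150 would depend on induction and could explain a faint band, although strong full-length p150 argues against extensive breakdown.

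The likeliest explanation is intact CAF-1, comprising p150 (CHAF1A), p60 (CHAF1B) and p48 (RBBP4), with smaller amounts of its histone cargo, H3 and H4, at roughly 15 and 11 kDa. The student should excise the bands and matching control regions from a gel stained without glutaraldehyde and identify them by LC-MS/MS, also analysing whole eluates from all three preparations. Trypsin cuts histones into very short peptides, so propionylation or a limited digest will help. Immunoblots for the three subunits, H3 and H4 can then confirm the assignments.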